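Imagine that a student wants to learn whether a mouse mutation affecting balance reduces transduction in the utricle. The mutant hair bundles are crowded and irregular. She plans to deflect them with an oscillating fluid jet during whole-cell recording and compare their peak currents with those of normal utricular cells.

**Why might her peaks mislead?** In young Gipc3-knockout inner hair cells, also malformed, a sinusoid evokes more current after an excitatory step than alone. Her utricular cells could share that shortfall.

**Should she strengthen the jet?** No, that risks splitting bundles. In both genotypes, she should place a step toward the tallest row between two identical, moderate bursts, reporting both currents and the second divided by the first.

**When should this become her standard protocol?** She should commit once a gain appears, stepless pairs fail to reproduce it, and the bundles recover.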